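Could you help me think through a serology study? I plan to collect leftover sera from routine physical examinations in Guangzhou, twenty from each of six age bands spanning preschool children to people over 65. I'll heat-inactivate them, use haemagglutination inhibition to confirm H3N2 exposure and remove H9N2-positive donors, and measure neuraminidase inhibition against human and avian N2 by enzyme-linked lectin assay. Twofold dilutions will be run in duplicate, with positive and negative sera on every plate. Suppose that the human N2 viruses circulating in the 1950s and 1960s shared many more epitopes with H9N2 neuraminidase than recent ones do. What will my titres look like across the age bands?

Early influenza infections leave durable antibody that later exposures recall. Human N2 appeared in 1957 and passed into H3N2 in 1968, so people who were children then should carry the most antibody to the shared epitopes.

Missed H9N2 infections could imitate this, since haemagglutination titres wane. However, infection among routine examinees is probably uncommon, roughly a few percent, or about one donor per twenty. Even two missed donors with sixteenfold elevations would raise a band's geometric mean only about 1.3-fold. A severalfold age difference would require many more, concentrated among the elderly, which is unlikely.

Haemagglutinin stalk antibodies could also add inhibition if whole H9 or H6 virus is used, particularly in older donors. This could exaggerate the gap, so a subset is worth confirming with recombinant N2.

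Avian N2 titres should be low or undetectable in children and young adults, and clearly highest in those born before about 1968, including the over-65s. Any band straddling that date should be mixed, giving something closer to a step than a steady climb. Titres against recent human N2 should be common at all ages, probably strongest in school-age children and young adults and more variable in preschoolers, without the same late rise.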